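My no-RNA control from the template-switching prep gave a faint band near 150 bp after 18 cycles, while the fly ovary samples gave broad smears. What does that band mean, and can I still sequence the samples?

It's most likely an amplified dimer of the switching oligo and RT primer, which is common without RNA. You can very probably sequence the samples.

1. Check them on a Bioanalyzer or TapeStation. If the 150 bp peak is absent or tiny, go ahead.
2. If it's obvious, do a 0.7× to 0.8× SPRI cleanup and recheck, since short products cluster preferentially. Gel-purify if it persists.
3. If the control also shows a smear, suspect contamination. Sequence it shallowly to see whether it contains fly reads, and replace the reagents if so.

Next time, less RT primer and two or three fewer cycles should reduce the band. If dimers keep costing reads, test a 5′ biotin-TEG RT primer beside your unmodified one, as it may hinder switching at the primer's end. Any streptavidin capture would then need a PCR specific to the switching oligo afterward.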